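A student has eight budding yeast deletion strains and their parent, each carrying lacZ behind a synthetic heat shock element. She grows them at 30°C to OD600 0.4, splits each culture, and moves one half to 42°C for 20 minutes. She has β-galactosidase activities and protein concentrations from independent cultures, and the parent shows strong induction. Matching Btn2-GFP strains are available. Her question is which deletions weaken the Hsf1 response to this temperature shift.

The calculation follows from how the signal arises. A stress activates Hsf1, Hsf1 drives a promoter, and the resulting protein accumulates. The reading thus depends both on activation and on how well that reporter registers that particular stress.

The second factor causes trouble when a reporter validated with heat is used for something else. HSE-lacZ can register peroxide but little starvation, and tagged Btn2 the converse, so requiring agreement could erase both. Here the stress under study is heat itself, applied to exponential cells, and both types respond well to it. One reporter, with ordinary confirmation, is enough.

1. Measured activity grows with the amount of extract. Remove that dependence by calculating S = blank-corrected β-galactosidase activity / milligrams of protein, using readings in the linear range.

2. Each strain has its own resting expression. The two halves of a culture share that baseline, so its induction is F = S at 42°C / S at 30°C.

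3. The parent defines a normal response. The relative response of a mutant is therefore R = F of the mutant / F of the parent, with both taken from the same run.

4. Errors in ratios tend to be multiplicative. Average log R across independent runs and calculate a confidence interval. A value reliably below zero marks weaker induction.

5. A ratio can fall because its denominator rises. Inspect both values of S to distinguish a raised baseline from a reduced heated signal.

6. A deletion could affect the enzyme's production rather than Hsf1. Repeat the shift with the candidates' Btn2-GFP strains, normalize the bands to actin, and calculate R again. A matching defect supports a weakened heat response.

Reporter behavior is not uniform across laboratories, so she should check that the parent induces on that blot too, as it already does with lacZ. She can go ahead and rank the deletions from the data she has.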